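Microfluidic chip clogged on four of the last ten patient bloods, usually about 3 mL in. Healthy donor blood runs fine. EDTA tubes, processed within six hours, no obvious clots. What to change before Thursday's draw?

My best bet is platelet and leukocyte microaggregates. Patient blood is often more prone to forming them, they are invisible in the tube, and EDTA doesn't fully prevent them. Repeated failure around 3 mL also suggests gradual buildup.

For Thursday, I would make these changes:

- Discard the first 2 to 3 mL, fill the tube completely and invert gently eight to ten times. Keep it at room temperature and aim to run within two hours.
- Add a platelet inhibitor at collection. Tirofiban at about 0.5 µg/mL is a reasonable start. If you can't get it, compare an ACD-A tube with EDTA, provided your protocol allows it.
- Block the chip with 1% BSA for 30 minutes. If the assay permits, dilute blood 1:1 in degassed, calcium- and magnesium-free PBS with 0.5% BSA and 2 mM EDTA.
- Use a 40 µm strainer just before loading, unless you need cell clusters.
- Prime a spare chip and switch at about 2 mL of blood, or when flow slows. Raising the pressure risks losing the sample.

Beforehand, compare blood counts for the four failures and six successes, and examine a failed chip if you kept one. CD41-positive clumps point to platelets. Packed intact leukocytes and high white counts suggest overload, which needs less blood per chip. Stringy Hoechst-positive material suggests extracellular DNA, which calls for DNase I on washed cells in buffer containing magnesium and calcium, because EDTA inhibits it.

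Run the revised protocol once with donor blood spiked with target cells. This won't prove the clog is fixed, but it will check recovery. If there is no time for that, just process sooner and split the sample across chips, since those changes are least likely to alter your results.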